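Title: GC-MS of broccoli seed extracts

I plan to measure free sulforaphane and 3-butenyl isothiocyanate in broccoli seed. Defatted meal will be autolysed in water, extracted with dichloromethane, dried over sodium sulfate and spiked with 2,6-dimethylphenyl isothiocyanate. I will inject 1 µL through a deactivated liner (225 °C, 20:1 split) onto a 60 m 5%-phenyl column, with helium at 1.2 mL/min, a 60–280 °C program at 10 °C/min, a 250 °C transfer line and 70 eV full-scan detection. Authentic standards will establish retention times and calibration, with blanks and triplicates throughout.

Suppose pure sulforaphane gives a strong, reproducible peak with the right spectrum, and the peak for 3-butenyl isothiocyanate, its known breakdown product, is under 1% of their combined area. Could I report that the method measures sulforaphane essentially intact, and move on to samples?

It helps to compare where sulforaphane spends its time hot. At a 20:1 split, about 25 mL/min sweeps the liner, so residence at 225 °C is roughly two seconds. Any 3-butenyl isothiocyanate formed there starts at the column head and gives a sharp peak at its normal retention time. Your result is therefore good evidence that inlet breakdown is slight, and ordinary differences in detector response would not overturn that.

The column is another matter. On 60 m with your program, sulforaphane might elute at roughly 200 to 220 °C, after two to four minutes above 180 °C. That is about a hundred times longer than it spends in the inlet. As a rough illustration, if breakdown doubles with every ten degrees, a loss of 0.5% in the inlet would correspond to around 4 to 15% on the column. The true loss could be much lower if the reaction depends mainly on liner surfaces.

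Crucially, product formed along the column would not join the peak you integrated. Each molecule travels partway as sulforaphane and the rest as the more volatile product, so it emerges somewhere between the two retention times. Spread across minutes, this material could pass for baseline, while the surviving sulforaphane still gives a strong, reproducible peak with the correct spectrum. Calibration might compensate for a constant fractional loss, but it would not show that the compound stays intact. The transfer line concerns me less, because passage through it takes only about a second.

I would not yet report that sulforaphane is measured essentially intact. First, extract m/z 113 and 72 from your existing standard runs and integrate any raised signal between the two peaks, especially just before sulforaphane, against a blank. Move on if that area is negligible, and otherwise treat it as evidence of breakdown on the column. I am confident that the peak ratio alone risks missing this loss, though unsure how large it is on your instrument.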